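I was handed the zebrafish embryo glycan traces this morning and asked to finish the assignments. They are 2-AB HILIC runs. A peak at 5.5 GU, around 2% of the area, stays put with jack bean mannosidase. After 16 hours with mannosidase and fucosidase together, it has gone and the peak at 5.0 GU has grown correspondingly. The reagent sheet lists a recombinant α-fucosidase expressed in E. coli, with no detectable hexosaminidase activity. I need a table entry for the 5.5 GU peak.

Can I credit this loss to fucose removal? I would hesitate if the fucosidase had been purified from bovine kidney. That material can bring along up to about 0.2% β-N-acetylglucosaminidase, which may uncap a GlcNAc-terminated glycan overnight and expose it to mannosidase. A peak with no fucose could then vanish, and I would need a separate glucosaminidase digest and a mass before naming it.

The sheet says this enzyme is recombinant and has no detectable activity of that kind, so adding it introduced nothing that would take off GlcNAc. The traces agree. The area moved down by 0.5 GU, which fits one core fucose, and stayed there with mannosidase in the tube. An uncapped glycan would have been trimmed onward to about 2.6 GU.

I'll read the digest in the ordinary way and enter the peak as fucosylated, with a shift consistent with core fucose. Its abundance comes from the undigested run, and the enzyme source goes in the table legend. No extra digests are needed.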